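A yeast geneticist would assume that a tagged protein fragment, expressed at natural levels, merely reports on prion aggregates. Yet a fragment of the prion protein Sup35 can erase the difference in aggregate size between mutant and normal strains, possibly by attracting chaperones that make up for the mutant's defect. In general, a tracer supplied to both groups can repair the very fault that separates them.

Exercise.

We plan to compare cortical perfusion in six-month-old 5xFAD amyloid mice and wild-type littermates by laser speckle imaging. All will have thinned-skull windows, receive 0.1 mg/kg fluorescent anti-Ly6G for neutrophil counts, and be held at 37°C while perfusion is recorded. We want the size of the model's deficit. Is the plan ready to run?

Solution. Not yet, because the tracer binds a possible cause of the defect, and equal treatment cannot cancel an effect that only one group feels. The antibody corresponds to the fragment, and capillary plugging by neutrophils to the mutant's fault. Controls have few plugs to release, so the deficit could read too small.

In APP^NL-G-F amyloid mice, this non-depleting dose can increase flow without a detectable rise in wild-types, probably by reducing neutrophil adhesion. Results from other laboratories are mixed, so for 5xFAD this is a suspicion to test. Take the deficit from perfusion recorded before injection. Then follow the same regions throughout the session in both genotypes, with vehicle-injected controls, and test whether the antibody's effect depends on genotype.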